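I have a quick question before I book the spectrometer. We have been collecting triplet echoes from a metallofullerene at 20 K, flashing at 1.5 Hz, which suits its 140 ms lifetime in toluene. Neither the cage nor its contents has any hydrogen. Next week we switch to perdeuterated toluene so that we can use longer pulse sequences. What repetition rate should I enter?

Most people would keep 1.5 Hz, since the molecule is unchanged. Yet with decay this slow, the solvent's small contribution counts, and deuterating it can extend the lifetime by around a third. Assume 200 ms for now, although that estimate is weakly established. Run at 0.5 Hz, scan the delay after the flash beyond one second, and fit the slow absorptive decay once the spins have thermalized. Use that measured lifetime in f ≤ 1/[τ ln(100)] for 1% survival, which gives about 1.1 Hz at 200 ms. Confirm that halving the rate leaves each shot's signal unchanged.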